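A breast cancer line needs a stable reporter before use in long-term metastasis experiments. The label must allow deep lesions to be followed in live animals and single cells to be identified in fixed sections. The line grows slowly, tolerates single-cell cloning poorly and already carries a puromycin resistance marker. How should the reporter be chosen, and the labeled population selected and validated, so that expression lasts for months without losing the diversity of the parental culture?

Use one lentiviral vector expressing codon-optimized firefly luciferase and eGFP, linked by a 2A peptide, and sort a large polyclonal pool. Luciferase reports deep lesions, anti-GFP staining identifies single cells even in paraffin, and sorting avoids both puromycin and cloning. Choose an EF1-alpha or ubiquitin C promoter, since CMV often silences.

- Transduce one to two million early-passage cells to about 30% positivity, so most carry one copy. Make two independent pools.
- After seven to ten days, collect at least several hundred thousand positive cells through a 100 micrometer nozzle. Gate broadly and replate densely in partly conditioned medium.
- Freeze stocks early, then culture a sample unselected for eight weeks, aiming to retain over 90% positivity and steady light output per cell.
- Compare growth, receptor status and drug response with the parent, check STR identity and mycoplasma, and confirm metastatic behavior in a small pilot.

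If sorting kills too many cells, use blasticidin selection after a kill curve, typically at 2 to 10 micrograms per mL. Choose tdTomato if the host already expresses GFP, or Akaluc with AkaLumine if very small deep lesions matter. Immunocompetent hosts may need to be reporter-tolerant.

In the pilot, costain lesions for cytokeratin and GFP to reveal metastases that have silenced the label.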